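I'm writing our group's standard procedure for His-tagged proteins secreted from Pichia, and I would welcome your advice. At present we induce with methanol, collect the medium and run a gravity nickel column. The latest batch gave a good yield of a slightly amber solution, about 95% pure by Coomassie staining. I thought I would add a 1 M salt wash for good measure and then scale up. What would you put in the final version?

I would add a wash with the detergent LDAO (lauryldimethylamine N-oxide). Unless your protein has its own chromophore, that amber tint is probably Pichia pigment stuck to the protein itself. Coomassie purity ignores it, and extra salt will not dislodge it. Order LDAO specifically, because Triton X-100 has no effect on the color. Avoid activated carbon too, since it can cost you most of your product.

Write the procedure around a base of 20 mM Tris and 150 mM NaCl at pH 8.0.

1. Exchange the medium into PBS by dialysis so that the protein binds well, and load your Ni-NTA column.
2. Run through 20 bed volumes of base plus 20 mM imidazole.
3. Follow with **20 bed volumes of base plus 1% LDAO**, which frees the pigment.
4. Continue with **30 bed volumes of base alone** to carry the detergent away.
5. Collect the protein in base plus 300 mM imidazole.

Nanobodies come through this with little apparent loss, but other protein families and resins are untested. For each new target, require a small run with step 3 and another without it. Bring the eluates to the same protein concentration and take full spectra, using elution buffer as the blank. You want the broad band near 400 nm to vanish, leaving a colorless sample with nothing detectable from 350 to 500 nm. A natural chromophore will confuse this reading. If the untreated sample already passes, skip the detergent.

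Also run the LDAO wash on a gel to catch escaping protein, and assay both eluates for activity. Should activity suffer, try 0.1–0.5% LDAO and repeat the scan, as weaker washes may not clear the color. For proteins or complexes that cannot stand detergent, try hydrophobic interaction chromatography, or cation exchange if they tolerate a pH below their isoelectric point.

Finally, measure residual LDAO before any detergent-sensitive use. Whether the pigment itself harms downstream assays remains unknown.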